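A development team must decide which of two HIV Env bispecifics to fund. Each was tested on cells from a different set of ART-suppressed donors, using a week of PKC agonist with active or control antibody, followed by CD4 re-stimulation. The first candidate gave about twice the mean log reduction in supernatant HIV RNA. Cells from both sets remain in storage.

**Does this justify funding the first?** It does not yet. Agonist pretreatment alone lowers some donors' readouts and may mask activity. Masking in half the donors would roughly halve a candidate's mean log reduction.

**What should the team measure?** It should rerun every donor with vehicle and agonist-only arms added, flagging agonist/vehicle drops beyond replicate variation by a preset rule.

**How should it decide?** It should compare active-versus-control reductions overall and within groups, treating flagged nulls as inconclusive. Evidence for masking is slight, so nobody is excluded.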